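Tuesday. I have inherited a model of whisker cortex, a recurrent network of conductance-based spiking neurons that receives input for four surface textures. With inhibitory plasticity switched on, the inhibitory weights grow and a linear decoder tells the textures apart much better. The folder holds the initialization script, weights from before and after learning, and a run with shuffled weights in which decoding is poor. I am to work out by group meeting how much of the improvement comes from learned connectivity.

I can't lean on that shuffled run. Heavily driven cells probably acquired heavy inhibition, and reassigning it could wreck the activity. What I need to know is whether stronger inhibition would have worked without any learning.

So I'll compute g before and after training. That is mean peak conductance × decay time × distance of the reversal potential from rest, for inhibition, divided by the same product for excitation. Then I'll draw fresh weights with the initialization script, multiply the inhibitory ones by g_trained/g_initial, and run the same textures with plasticity off. Sampling the learned histogram would only give me the shuffle again.

Do the rates, irregularity, correlations and leading principal component variances resemble the trained network's? If not, I'll tune g on those statistics.

Each network gets its own decoder, and held-out scores give me (trained − matched)/(trained − initial), with an interval across seeds. This could be close to zero, meaning that balance supplies nearly everything. Four textures may be too easy, though, so I'll also try more similar surfaces.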